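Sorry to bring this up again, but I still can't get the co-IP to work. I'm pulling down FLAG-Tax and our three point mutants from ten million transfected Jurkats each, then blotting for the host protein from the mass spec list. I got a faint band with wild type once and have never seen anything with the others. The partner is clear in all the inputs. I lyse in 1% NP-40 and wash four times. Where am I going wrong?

My best bet is that you have too little bait, since Jurkats transfect poorly, and the washes may then strip what little partner is bound. Reprobe your membrane for FLAG. Next time, use only wild type and empty vector, and blot input, unbound, first wash and eluate for both proteins to separate these causes:

- If Tax is weak in the input, scale up to 30 to 50 million cells and harvest at 24 to 48 hours. Check the pellet too, because much of Tax is nuclear. If it is there, extract with 300 to 400 mM NaCl, then dilute to 150 mM for binding.
- If Tax stays in the unbound fraction, capture is poor. Use about 20 µl of fresh anti-FLAG resin for two to four hours at 4°C, without DTT.
- If Tax comes down well without the partner, the interaction is probably fragile. Use fresh lysate in 0.5% NP-40, 150 mM NaCl and 10% glycerol with protease and phosphatase inhibitors, then do three quick, cold washes in 0.1% NP-40.

I'd scale up and soften the washes in the same attempt. Elute with 3xFLAG peptide at 150 µg/ml and load most of it for the partner blot. Probe for NEMO as a positive control, since it binds Tax well.

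If NEMO comes down and your protein doesn't, crosslink PBS-washed cells with 1 mM DSP for 30 minutes and quench with Tris before lysis. You could also coexpress both proteins in 293T cells or try the reverse IP. If those fail, check the hit against the mass spec negative control, as it may be background.

Leave the mutants until wild type works reproducibly, because their blank lanes don't yet show loss of binding. Any that can't activate NF-κB may simply be scarce, since that pathway can stabilize Tax in T cells. This doesn't hold everywhere, so check FLAG in your Jurkat inputs and eluates, and adjust plasmid amounts if needed to compare binding at equal bait.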